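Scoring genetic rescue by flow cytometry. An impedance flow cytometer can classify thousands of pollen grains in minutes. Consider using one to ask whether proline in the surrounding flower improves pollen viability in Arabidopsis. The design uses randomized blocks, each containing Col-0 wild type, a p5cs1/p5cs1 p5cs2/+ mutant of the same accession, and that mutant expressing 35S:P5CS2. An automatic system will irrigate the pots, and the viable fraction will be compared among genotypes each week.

Precise counting cannot compensate for a treatment that was never delivered. The design assumes that a constitutive promoter keeps flowers supplied with proline, yet these transgenic mutants have low inflorescence proline under ordinary irrigation. High levels in young plants are no assurance. An unchanged viable fraction would thus say little about what a well-supplied flower can do.

The remedy is mild salinity, which raises their inflorescence proline to roughly the unstressed wild-type value. Pots receive 100 mM NaCl twice per week, starting at the onset of flowering and continuing through the last cytometer run. The wild type and untransformed mutant in each block receive it too, since otherwise genotype and salt would be confounded. Inflorescences are sampled for proline alongside the pollen collections.

Around half of the transgenic mutant's grains remain defective under this regime, with no evident additional damage. The negative result is nevertheless stronger, because low proline in the flower as a whole has been removed as its explanation. The investigator should retain the lines and program the saline irrigation for every block.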